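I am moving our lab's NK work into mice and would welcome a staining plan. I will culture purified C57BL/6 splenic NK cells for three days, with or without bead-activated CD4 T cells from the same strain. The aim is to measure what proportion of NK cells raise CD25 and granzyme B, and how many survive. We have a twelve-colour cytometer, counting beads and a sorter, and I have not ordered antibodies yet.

Most people would start by gating CD3−NK1.1+ cells. However, human NK cells can acquire CD3 and appear CD4-dim after contact with activated T cells. If yours do likewise, that gate will lower your counts and probably remove the responders you want to measure. The human evidence is limited and may not carry over to mice, so build in a check.

1. Most importantly, label the NK cells with CellTrace Violet before combining them with anything. Label the NK-only controls as well, and run T-only wells.
2. Harvest with EDTA and pipetting to break up cell pairs. Stain for viability, NK1.1, NKp46, CD3, CD4 and CD25, then intracellular granzyme B. NK1.1 and NKp46 replace the human CD56-based definition.
3. Draw a tight live singlet gate. Select labelled cells, including those dimmed by division, and verify their NK markers. For unlabelled samples, start from NK1.1+NKp46+ cells.
4. Inspect CD3 and CD4 at the end. Dim cells stay, while cells as bright as the T cells beside them go. Bright staining for both lineages suggests a conjugate. NK-only and fluorescence-minus-one controls would set this boundary too low.
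5. Measure counts, CD25 and granzyme B in this population in all conditions. For each mouse, report 1 − (strict count/inclusive count), where the strict count also requires CD3 negativity.

If dim cells merge with the T cells, sort them unfixed from a spare well and look for single cells by microscopy. Their Cd5, Cd4 and Cd40lg transcripts should be far below those of sorted T cells. Reasonable starting goals for any NK sort are 95–98% or more labelled or NK-marker-positive live cells, with under about 0.5% T cells or conjugates.

If your labelled NK cells show no shift in CD3 or CD4, the conventional gate is fine.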